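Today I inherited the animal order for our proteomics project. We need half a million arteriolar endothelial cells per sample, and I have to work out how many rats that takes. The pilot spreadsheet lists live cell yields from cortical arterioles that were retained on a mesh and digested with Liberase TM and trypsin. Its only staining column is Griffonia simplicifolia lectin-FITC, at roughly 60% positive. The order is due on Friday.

The usual calculation would multiply yield by the lectin-positive fraction, treating it as endothelium as one does in mouse brain, but here that probably counts smooth muscle. In rat arterioles dissociated with these enzymes, the lectin binds the muscle cells and leaves CD31-positive endothelium unlabeled. I could end up ordering half the rats we need, or fewer, and then collecting the wrong cells. Nor can I use the remaining 40%, which includes other cell types.

I need a fresh pilot. I will clear away meninges and myelin, put gently digested cortex through a 10 µm mesh, and dissociate only what stays on top, keeping out the capillary pericytes and parenchymal cells in the filtrate.

The deciding tube gets lectin-FITC together with anti-CD31-PE. This pattern rests on little evidence, and not every lab sees it, so I want to see two distinct single-positive clouds myself. Heavy double staining would mean that lectin alone cannot identify muscle here. Anti-CD11b in its own color will exclude microglia and perivascular macrophages.

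Rats per sample will then be 500,000 ÷ (live single cells per rat × CD31-positive, CD11b-negative fraction × sort recovery), rounded up. The smooth muscle percentage will be 100 times the lectin-positive cells lacking both CD31 and CD11b, divided by all live singlets.

To settle what those cells are, I will label CD31 and CD11b with PE antibodies in a separate portion, remove them with anti-PE beads, and pull out the lectin-stained cells with anti-FITC beads. Quantitative RT-PCR against whole cortex and the PE fraction should show more Acta2 and Myh11, and less of the endothelial, myeloid, glial and neuronal markers.

Meanwhile, I am renaming the column "Lectin-positive cells, presumptive vascular smooth muscle (%)" and asking to hold the order. Any change of lectin, enzymes or disease model will need another co-stain.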